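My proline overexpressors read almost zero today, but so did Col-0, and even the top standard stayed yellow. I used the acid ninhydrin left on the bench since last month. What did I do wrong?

The old acid ninhydrin is almost certainly the culprit. A yellow top standard means the color reaction failed, so today's readings say nothing about your plants. The reagent is usually trusted for only about 24 hours at 4°C.

For the Bates method, dissolve 1.25 g ninhydrin in 30 mL glacial acetic acid and 20 mL of 6 M phosphoric acid, warming gently in the hood, and protect it from light. Scale down to what you need that day. Mix equal volumes of sample, reagent and glacial acetic acid, heat at 100°C for an hour in screw-cap tubes, then cool on ice. Extract into toluene if that's your protocol, and read at 520 nm.

Before using more extract, run just a blank, your old top standard and a freshly made proline standard. Both standards should turn clearly pink or red. If only the fresh one does, replace the old stock. If neither does, check that the tubes really reach temperature and the acids were made up correctly, then try another bottle of ninhydrin powder.

Any unreacted extract kept cold or frozen should be fine to rerun, so you probably won't need another harvest. Include a fivefold dilution of the overexpressors, since they may overshoot the curve once the assay works.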